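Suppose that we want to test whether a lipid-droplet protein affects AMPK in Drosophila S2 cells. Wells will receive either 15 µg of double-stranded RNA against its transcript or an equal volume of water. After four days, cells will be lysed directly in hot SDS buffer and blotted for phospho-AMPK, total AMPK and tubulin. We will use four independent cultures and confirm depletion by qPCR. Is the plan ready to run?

The usual fear is that phosphorylation will change in the extract, but hot SDS promptly inactivates the enzymes responsible. The weaker point is that one group receives a load of active material and the other receives nothing like it. Taking up and handling a material can have effects unrelated to the property for which it was chosen. Biochemists meet this with a shortened ubiquitin ligase, HUWE1, whose reaction can be promoted, by an unknown route, by a carrier protein unable to carry ubiquitin. A tube without the carrier wrongly suggests that its chemistry was needed.

Our water wells have the same limitation. Any response to double-stranded RNA as such would be assigned to the lipid-droplet protein, however convincing the depletion.

The plan therefore needs another group. In fly neurons, driving even a non-targeting hairpin can raise head phospho-AMPK two- to threefold, possibly by engaging the RNAi machinery. Whether S2 cells respond similarly has to be checked. Give parallel wells 15 µg of GFP double-stranded RNA of similar length, prepared in the same way, and run all samples on the same gels. Comparing GFP with water should expose any general response. Judge the gene by the ratio of knockdown to GFP signal, with its confidence interval.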